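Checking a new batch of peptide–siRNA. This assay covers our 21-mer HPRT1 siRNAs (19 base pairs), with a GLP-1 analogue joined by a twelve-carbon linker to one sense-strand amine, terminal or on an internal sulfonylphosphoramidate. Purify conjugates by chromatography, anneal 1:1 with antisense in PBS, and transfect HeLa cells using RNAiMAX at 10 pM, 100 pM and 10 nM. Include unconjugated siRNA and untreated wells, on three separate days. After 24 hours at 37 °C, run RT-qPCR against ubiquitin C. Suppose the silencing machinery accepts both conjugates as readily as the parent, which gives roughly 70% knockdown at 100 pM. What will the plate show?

RNAiMAX packages siRNA through its negatively charged backbone and carries it into cells, so uptake here does not depend on the peptide or a GLP-1 receptor. Inside, Argonaute 2 keeps the antisense strand and discards the sense strand, along with anything attached to it. All three constructs therefore produce the same active silencing complex, and with similar delivery and equal loading they should produce similar amounts of it.

The duplex does have to survive until loading. Could the peptide or modified linkage loosen it enough to separate at 37 °C, particularly at the internal position? A 19-base-pair RNA duplex typically melts at roughly 60–80 °C in physiological salt. One backbone substitution bearing a flexible linker leaves every base free to pair and should cost a few degrees at most, with a terminal attachment costing less. Dilution to picomolar levels lowers the melting temperature somewhat, but a wide margin remains, and a preformed duplex this long dissociates extremely slowly at 37 °C. Both conjugates will stay paired.

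The plate will show three essentially overlapping dose responses. After normalisation to ubiquitin C, the parent and both conjugates will leave about 30% of the untreated HPRT1 mRNA level at 100 pM, a shift of about 1.7 cycles. As rough estimates, expect 20–30% knockdown at 10 pM and a plateau of 85–95% at 10 nM. The two lower doses are the most informative for comparing potency, since the top dose is near saturation.

Across the three days, differences among the constructs should fall within ordinary transfection and qPCR scatter, with terminal and internal conjugates both silencing HPRT1 as well as the parent.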